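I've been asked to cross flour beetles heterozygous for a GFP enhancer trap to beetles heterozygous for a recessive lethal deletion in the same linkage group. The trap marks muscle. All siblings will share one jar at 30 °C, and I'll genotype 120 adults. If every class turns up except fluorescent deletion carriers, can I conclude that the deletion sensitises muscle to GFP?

Bad flour is the obvious worry, but a shared jar means that no class gets a worse batch. What bothers me is treating the marker line as otherwise wild type. Stocks hold unrecorded changes that masquerade as results. Wheat lines supposedly missing a chromosome tip can retain a piece of it, sending markers to the wrong map position.

My unrecorded change could be an essential gene broken by the trap. If the deletion removes the other copy, I'd wrongly blame GFP.

I don't know that for these beetles, but flies set the precedent. 109-30-Gal4 is inserted in *sickie* and behaves as a mutant allele, so balanced crosses to the lethal sick^NP0608 yield about zero adults with both, rather than one third. I'll sequence the trap's flanks and see whether the deletion covers its host gene. I'll also try a comparably bright muscle GFP inserted elsewhere, which should restore the expected quarter if the insertion site is responsible.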